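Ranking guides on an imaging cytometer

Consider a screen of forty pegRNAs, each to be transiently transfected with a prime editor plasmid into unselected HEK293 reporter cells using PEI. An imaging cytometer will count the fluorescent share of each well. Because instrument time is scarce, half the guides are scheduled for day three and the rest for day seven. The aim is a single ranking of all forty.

This schedule favors the guides imaged first. In such cultures the edited share drops considerably after day three, particularly with PEI, although the correction is permanent and recovered corrected cells grow normally. Delivery toxicity probably lets untransfected neighbors pull ahead. Equally good guides can therefore look quite different four days apart.

Use a gentler reagent, such as FuGENE 6, which raises editing and lessens the decline without abolishing it. Then stagger the transfections so that every plate is imaged at the same age, choosing the age at which cells will eventually be harvested.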